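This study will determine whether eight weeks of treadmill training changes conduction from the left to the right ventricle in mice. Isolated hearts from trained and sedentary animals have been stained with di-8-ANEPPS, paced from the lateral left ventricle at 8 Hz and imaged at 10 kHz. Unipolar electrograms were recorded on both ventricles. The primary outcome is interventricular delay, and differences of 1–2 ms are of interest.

Upstroke shape will be assessed before groups are compared. A slow second phase over the right ventricle, probably septal fluorescence, can make conventional 50% times about 2 ms late, enough to imitate the effect sought.

1. Minimally filtered upstrokes will be classified as uniform, slow then fast, or fast then slow. Late regions that overlap the third class will be flagged.
2. All pixels will be retimed at the maximum Savitzky–Golay derivative, using the shortest window that yields a stable peak on the initial fast phase.
3. The 50% time minus the derivative time will be mapped, and delays and velocities will be reported under both definitions.
4. Optical error will be calculated as the mean time around each electrode minus the time of its steepest downstroke, and tabulated by region and shape. Uniform sites should lie near zero.

Because derivative timing can leave about 1 ms of bias, delays in flagged regions will count as conduction only with electrical confirmation. The expected bias is poorly established, so no constant will be subtracted.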